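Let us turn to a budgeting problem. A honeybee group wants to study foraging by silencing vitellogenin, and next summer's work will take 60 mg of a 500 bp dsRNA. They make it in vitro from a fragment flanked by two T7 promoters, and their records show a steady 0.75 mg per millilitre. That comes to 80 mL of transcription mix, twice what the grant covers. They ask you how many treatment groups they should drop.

Possibly none. Their budget assumes inward-facing promoters, whose polymerases probably get in each other's way. Point the promoters outward, about 225 bp apart, and give each its own target copy, both with sense on the top strand. You can expect roughly three to seven times more dsRNA. Put three terminators beyond each copy and trim with RNase T1, and you also get fewer apparent multimers than with run-off transcription. The gain is established for only a few targets, so run a pilot. Divide 60 mg by its purified, full-length yield per millilitre, and then revisit the budget.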